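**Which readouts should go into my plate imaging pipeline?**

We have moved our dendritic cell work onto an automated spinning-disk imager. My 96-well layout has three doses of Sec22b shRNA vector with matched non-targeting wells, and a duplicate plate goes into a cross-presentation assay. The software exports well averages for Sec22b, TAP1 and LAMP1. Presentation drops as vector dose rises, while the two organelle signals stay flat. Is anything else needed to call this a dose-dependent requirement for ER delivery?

**Best answer:** Yes. Add IRAP (insulin-regulated aminopeptidase) and syntaxin 6, and export single-cell values. These proteins mark storage endosomes, which Sec22b shRNA can all but abolish without disturbing either of your organelle signals. A lack of IRAP itself makes phagosomes mature early and reduces cross-presentation. Your dose response could therefore reflect declining ER delivery, declining endosomes, or both.

1. Put Sec22b in every staining combination. Distribute IRAP, syntaxin 6, GM130 and your existing controls across the other channels, pairing syntaxin 6 with GM130. EEA1 is a useful extra for selectivity.

2. Capture at least ten z-planes. Disable auto-exposure, lock the settings across the plate and check that nothing saturates.

3. Segment cells and plot each marker's mean against Sec22b. This is the decisive analysis, because averaging wells discards the range of knockdown within them. With endosome loss, expect strong positive relationships for IRAP and syntaxin 6, a weak one for EEA1 and probably an inverse one for GM130. If IRAP and syntaxin 6 match the controls, this concern largely goes away.

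4. Account for syntaxin 6 in the trans-Golgi network. Make sum projections, mask the Golgi region and compute (outside integrated density / outside area) / (inside integrated density / inside area). Compare conditions, reading the ratio alongside total signal to tell movement from disappearance.

5. If you find depletion, load ovalbumin beads for 20 minutes and isolate phagosomes after zero or 40 minutes of chase. Use flow cytometry to look for premature LAMP1 and Rab7 and reduced ovalbumin. Flat cellular LAMP1 cannot answer this.

6. Quantify ER delivery through calnexin or TAP on phagosomes, ideally with IRAP-null cells in parallel. An inhibitor won't do, as it cuts presentation without noticeably affecting maturation.

Support for the endosome effect is thin, involving one hairpin with reported off-target activity, and its contribution to the presentation defect is unknown. Reserve wells for shRNA-resistant Sec22b and check that both readouts recover.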